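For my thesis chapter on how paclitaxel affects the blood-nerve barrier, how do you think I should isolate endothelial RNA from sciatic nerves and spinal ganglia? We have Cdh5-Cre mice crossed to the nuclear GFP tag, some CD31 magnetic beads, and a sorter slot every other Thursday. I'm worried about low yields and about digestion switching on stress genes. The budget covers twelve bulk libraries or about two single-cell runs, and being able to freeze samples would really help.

I would snap-freeze the tissues and sort GFP/ERG double-positive nuclei for bulk RNA-seq, which avoids digestion stress and suits your sorter slots. Don't rely on GFP alone: constitutive Cdh5-Cre (at least JAX 033055) can label nearly all spinal ganglion neurons, whose paclitaxel response could swamp the endothelial one.

Use three vehicle and three paclitaxel pools per tissue, starting with three or four mice each. If nerve matters most, six per group there gives better power.

First check sections for GFP outside ERG-positive nuclei, particularly in NeuN-positive neurons and macrophages, and pilot one frozen pool for yield, purity and GFP retention.

Mince and Dounce on ice with 0.1% NP-40 and RNase inhibitor, filter, and clear myelin through iodixanol. Stain for ERG and NeuN, then sort a few thousand DAPI/GFP/ERG-positive, NeuN-negative singlets into lysis buffer for a low-input total RNA kit, balancing treatments across days.

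If GFP leaks out, rely on ERG and NeuN. Beads require fresh digestion, and two single-cell runs leave little replication.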